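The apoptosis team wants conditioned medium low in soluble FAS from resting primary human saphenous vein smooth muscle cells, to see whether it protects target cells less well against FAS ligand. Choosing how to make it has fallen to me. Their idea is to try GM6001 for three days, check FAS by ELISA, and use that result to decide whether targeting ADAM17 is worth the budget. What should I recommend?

The whole protection experiment depends on finding something that lowers FAS, and this pilot could make us abandon a usable target. GM6001 and BB-94 barely reduce soluble FAS in primary human vascular smooth muscle cells. ADAM17 knockdown does reduce it.

So a feeble drug response should lead to two independent ADAM17 shRNAs and a non-targeting control, each in its own cultures. I'd select, allow recovery, verify depletion by blot, and condition medium for 72 hours. Then I'd measure FAS in that medium per cell, since lysates wouldn't reveal the change. I can't promise that this will beat the drug side by side, so I'd include matched drug and vehicle cultures, with a known ADAM17 substrate to check each treatment.

I also can't say whether knockdown prevents cleavage that the drugs miss or lowers FAS indirectly. And ADAM17 releases other proteins, so the protection assay needs a FAS add-back control.

I'll budget for both hairpins and, if both lower FAS, supply medium from those cultures.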